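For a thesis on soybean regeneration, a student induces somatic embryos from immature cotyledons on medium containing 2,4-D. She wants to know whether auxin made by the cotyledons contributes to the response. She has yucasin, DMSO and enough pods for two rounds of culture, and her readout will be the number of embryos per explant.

Most people would first put freshly cut cotyledons onto yucasin or DMSO and compare the final counts.

Question 1. If only the DMSO group formed embryos, what could she conclude?

Answer: She could conclude nothing about auxin until she confirmed survival. Arabidopsis immature embryos can all die when plated straight onto yucasin, whereas one day without it lets them survive. Dead cotyledons would also give zero, regardless of how well the controls grew.

Question 2. How should she use her first round?

Answer: She should test timing, because the Arabidopsis observation comes from just one laboratory and may not hold in soybean. She should start yucasin either at excision or after one day on inhibitor-free induction medium, with identically handled DMSO controls for each schedule, and compare survival and growth.

Question 3. How should she run the second round?

Answer: She should adopt a schedule that keeps cotyledons alive, test several doses, and record survival apart from yield. Fewer embryos on living, growing tissue would support a role for auxin biosynthesis. Bleached, arrested tissue would leave the question open.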